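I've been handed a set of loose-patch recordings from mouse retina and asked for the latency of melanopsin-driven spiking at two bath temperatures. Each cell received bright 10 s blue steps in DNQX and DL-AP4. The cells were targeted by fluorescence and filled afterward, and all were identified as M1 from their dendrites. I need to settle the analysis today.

The obvious move is to time the spikes under blockade. Would that lose anything? It would in an array census, where weakly photosensitive types can fall silent and I'd also accept cells passing a drug-free, cone-matched comparison. Reports on that addition are mixed, so it would need a knockout check. But these are all identified M1 cells, whose melanopsin currents normally drive spikes unaided. I'll go ahead: confirm that fast synaptic responses disappeared, measure the time from light onset until firing rises above baseline, and compare temperatures using one median per cell.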